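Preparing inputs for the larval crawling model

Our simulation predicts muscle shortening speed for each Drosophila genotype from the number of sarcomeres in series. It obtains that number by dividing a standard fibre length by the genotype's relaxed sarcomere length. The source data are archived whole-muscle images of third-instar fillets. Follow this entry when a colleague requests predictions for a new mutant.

1. Use VL3 from consistently pinned, Tubby-free larvae. Stretch inflates lengths, whereas Tubby, carried on TM6B, shortens sarcomeres.
2. Regress sarcomere length on attachment-to-attachment length within each genotype. Results elsewhere vary, so confirm the trend locally.
3. Most importantly, fix one fibre-length interval for all genotypes, for example 400–500 µm, with the standard fibre inside it. Small third instars tend to have short sarcomeres, so unrestricted means would give a small mutant extra sarcomeres and a spuriously fast muscle.
4. Average eligible fibres by larva and log exclusions. Request more dissections when overlap is poor, because extrapolated inputs are unreliable.
5. Check fibre-length balance and fit `sarcomere_length ~ genotype + fibre_length + batch`, testing for differing slopes, to catch leftover size effects.
6. For hypercontracted mutants, run matched and unmatched inputs and compare body mass, since matching may remove a real change.
7. Attach measured crawling speeds. Weak contraction can lengthen sarcomeres, so altered spacing may be a consequence of the behaviour being modelled.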